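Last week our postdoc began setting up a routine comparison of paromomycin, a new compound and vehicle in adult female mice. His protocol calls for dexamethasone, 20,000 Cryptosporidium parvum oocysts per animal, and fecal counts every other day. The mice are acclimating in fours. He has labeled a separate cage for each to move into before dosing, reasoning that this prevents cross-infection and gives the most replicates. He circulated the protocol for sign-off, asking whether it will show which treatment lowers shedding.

He should cancel the move. Separate cages do make the animals independent, but they can also undermine the vehicle arm on which both comparisons rest. He could go from almost every control shedding to only three in five, with oocyst numbers lower by severalfold to several dozenfold. Even a useful drug might then look ineffective.

The existing groups should stay intact, with entire cages randomized among the three treatments. Ear marks and about ten minutes in a clean beaker will let him follow every mouse at each collection. He should average each animal's counts, keep those that stay at zero, and model log(mean + 1) with cage as a random effect.

Sharing cages has a statistical cost, which is a factor of 1 + 3ρ in sample size for groups of four. A within-cage correlation ρ of 0.2 would require 60% more mice, added as extra cages. How strongly isolation matters in our facility is uncertain, since the evidence comes from a single laboratory. A small pilot should establish control shedding before he commits.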